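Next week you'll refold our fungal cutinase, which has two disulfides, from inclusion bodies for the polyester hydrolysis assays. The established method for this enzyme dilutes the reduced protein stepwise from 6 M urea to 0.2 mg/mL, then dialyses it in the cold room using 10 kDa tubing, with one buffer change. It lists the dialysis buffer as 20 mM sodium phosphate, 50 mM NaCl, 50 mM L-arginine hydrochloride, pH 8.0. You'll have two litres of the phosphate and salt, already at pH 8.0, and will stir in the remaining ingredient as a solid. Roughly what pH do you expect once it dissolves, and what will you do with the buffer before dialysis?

Two litres at 50 mM requires about 21.1 g of L-arginine hydrochloride. The free base would drive the pH above 10, but the hydrochloride poses no such risk. Its guanidinium group stays protonated, while its α-ammonium group, with a pKa near 9.0 at room temperature, acts as a weak acid.

That weak acid matters because phosphate buffers poorly at pH 8.0. With an effective pKa near 6.9, only about 1.5 mM of the 20 mM starts as dihydrogen phosphate. The new pH lies where the protons released by arginine equal those accepted by phosphate. At pH 7.6, arginine has released about 1.9 mM and dihydrogen phosphate has risen by about 1.8 mM, so the two nearly balance. The added ionic strength lowers the pH only slightly further.

A fall of 0.4 units is unlikely to harm folded cutinase, but this protein starts reduced and must form two disulfides. Oxidation and disulfide exchange proceed through thiolate, whose abundance would fall roughly 2.5-fold, potentially leaving less active enzyme after the usual dialysis time.

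However, the buffer is mixed on the bench and used in the cold. Cooling to 4 °C raises the amino pKa by roughly half a unit while barely affecting phosphate. The uncorrected buffer would therefore recover to around 7.8, whereas buffer corrected to 8.0 on the bench would climb to around 8.4. The method does not specify a measurement temperature, so taking 8.0 to mean the complete buffer as used is an assumption, though a reasonable one.

The expected pH on dissolving is thus about 7.6 at room temperature, with a modest risk of slower disulfide formation if left uncorrected. The complete buffer should be chilled and brought to pH 8.0 with NaOH, probably a few millilitres of 1 M, using an electrode calibrated cold. Dialysis then proceeds as established, with the same preparation for the buffer change.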